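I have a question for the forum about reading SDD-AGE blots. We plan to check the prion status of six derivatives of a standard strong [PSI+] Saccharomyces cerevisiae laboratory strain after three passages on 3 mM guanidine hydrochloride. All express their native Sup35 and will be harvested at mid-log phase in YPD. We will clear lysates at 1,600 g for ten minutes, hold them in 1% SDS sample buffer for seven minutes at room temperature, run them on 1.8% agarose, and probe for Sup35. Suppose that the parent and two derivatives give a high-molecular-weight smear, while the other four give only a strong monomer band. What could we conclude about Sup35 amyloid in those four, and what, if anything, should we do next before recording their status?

Loss of the smear is what guanidine curing should produce, since inhibiting Hsp104 stops prion seeds from multiplying and cell division dilutes them away. The issue is whether amyloid could remain and still give this pattern.

The sample buffer is unlikely to have dissolved it, because Sup35 prion polymers withstand 1% SDS at room temperature. Poor transfer or detection of polymers is excluded by the smears from the parent and two derivatives handled identically. Failed lysis, underloading or loss of Sup35 expression would not leave a strong monomer band.

The clearing spin could in principle remove unusually large aggregates. However, 1,600 g is gentle, and the parent's polymers survive it. Moreover, strong [PSI+] cells hold most of their Sup35 in aggregates, so pelleting those would leave a nearly empty lane. Abundant monomer in an unboiled sample is positive evidence that the protein has returned to the SDS-soluble state.

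A weak prion variant would leave more monomer, but should still show polymers, typically larger ones, and guanidine ordinarily eliminates a strong variant rather than converting it to a weak one. Nor is temporary suppression a good explanation, because cells retaining seeds rebuild their polymers during growth in guanidine-free YPD. A rare [PSI+] cell could escape detection, but that is an ordinary sensitivity limit and does not alter the status of the bulk culture. The two positive derivatives are compatible with incomplete curing and cast no doubt on the others.

The four can therefore be recorded, with high confidence, as cured to [psi−], with no SDS-resistant Sup35 amyloid detectable by SDD-AGE. No further experiment is needed first.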